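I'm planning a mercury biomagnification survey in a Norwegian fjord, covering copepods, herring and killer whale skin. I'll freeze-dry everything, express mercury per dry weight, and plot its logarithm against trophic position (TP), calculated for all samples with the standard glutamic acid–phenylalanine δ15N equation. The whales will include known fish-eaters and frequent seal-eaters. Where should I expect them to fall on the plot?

You are putting very different animals on an axis built from a single calibration. That works only if a unit means the same thing for all of them. Wherever the true response is smaller than assumed, that part of the axis gets squeezed.

Killer whales are such a case, because their Glu − Phe gap grows less per step than the equation allows. Expect them near TP 2, beside the copepods and below their own prey. Their high mercury would then distort your slope badly.

For skin from Norwegian killer whales, proline gives more credible positions through TP = 1 + (Pro − Phe − 3.1)/4.5. Findings differ among labs, so check your known feeders against dietary expectations, roughly 3.7 for herring-eaters and 4.6 for frequent mammal-eaters. The former may read about half a level high.

Don't simply replot the whole web with it, since it can misrank species and each species and tissue needs its own check. Relate mercury to this TP only within the whales' skin. To ask whether occasional seal meals raise mercury, group the whales by clustering their multi-amino-acid profiles, as threonine is an unreliable guide.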